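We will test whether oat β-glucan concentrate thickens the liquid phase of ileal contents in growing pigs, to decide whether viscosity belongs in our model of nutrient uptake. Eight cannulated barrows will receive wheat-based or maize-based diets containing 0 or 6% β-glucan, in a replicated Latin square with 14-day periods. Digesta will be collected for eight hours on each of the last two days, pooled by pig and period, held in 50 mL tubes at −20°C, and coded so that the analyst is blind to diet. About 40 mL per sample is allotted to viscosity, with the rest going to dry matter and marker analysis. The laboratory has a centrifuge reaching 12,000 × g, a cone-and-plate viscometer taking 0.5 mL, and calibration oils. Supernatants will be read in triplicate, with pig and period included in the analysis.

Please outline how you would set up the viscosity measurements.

The step that concerns me is freezing the digesta before separating the liquid. The viscometer sees only β-glucan that remains dissolved after centrifugation. As a 50 mL tube freezes slowly, the polymer becomes concentrated between ice crystals, where its chains can associate into aggregates or gel that may not redissolve on thawing. Material that thickened the ileal liquid would then be discarded in the pellet. I cannot say how large the loss would be, but it would fall mainly on the supplemented diets and could wrongly remove viscosity from the model. Freezing the supernatant leaves the same opportunity for aggregation, while reheating whole digesta could extract polymer that was never dissolved in the pig.

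The β-glucan could also stay in solution but become shorter. Microbial and cereal enzymes remain active after collection, and modest cleavage can lower viscosity considerably. A pool accumulated over two days gives them time to act, even with refrigeration slowing them.

Other concerns seem well covered. Wheat arabinoxylan adds background viscosity, but the unsupplemented wheat diet accounts for that. Fourteen-day periods make carryover unlikely, and 40 mL should yield ample liquid for three 0.5 mL readings, even from thick digesta.

I would therefore measure the viscosity portion fresh. Take about 5 mL from each two-hour collection block, code it, and promptly spin it at 12,000 × g for ten minutes. Read the supernatant at 39°C on the oil-calibrated instrument, in triplicate where yield allows, using the same shear rates throughout and one preselected rate for the main comparison. Average the log viscosities within each pig and period for the planned analysis. The dry matter and marker portions can be pooled and frozen as intended.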